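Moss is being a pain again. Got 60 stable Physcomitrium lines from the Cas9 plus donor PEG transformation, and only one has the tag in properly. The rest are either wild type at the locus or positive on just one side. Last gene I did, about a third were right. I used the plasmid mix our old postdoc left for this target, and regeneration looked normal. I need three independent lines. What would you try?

I would remake the mix from sequenced plasmids. My first suspect is poor cutting from a wrong, weak or missing guide or Cas9 plasmid, since moss integrates donor without Cas9, often randomly or on one side only.

1. Sequence the target in ten apparently wild-type lines. No indels points to poor cutting, so check the guide against your strain and try two new ones near the insertion site. Frequent indels point to the donor.

2. Check that the donor destroys the guide target and has 500 to 1,000 bp arms ending near the cut. Supply it circular, since linear DNA encourages concatemers and one-sided integration.

3. Repeat with roughly equal amounts of fresh plasmids, 15 to 30 µg in total, with your previous gene as a control. If the marker is on a separate plasmid, select for only about a week, because stable resistance enriches for unwanted integration.

4. Retest the one-sided lines alongside your good line, especially if the same side always fails. A marginal PCR could be hiding the two you need.

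If cutting and donor both check out, try tagging the other terminus, as the fusion may be harmful. Keep your good line, check its copy number and ploidy, and run separate transformations so the new ones are certainly independent.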